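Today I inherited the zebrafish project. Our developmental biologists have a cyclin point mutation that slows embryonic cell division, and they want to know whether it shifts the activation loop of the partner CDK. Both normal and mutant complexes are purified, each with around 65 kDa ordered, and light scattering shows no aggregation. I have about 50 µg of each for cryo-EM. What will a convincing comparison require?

A small loop shift is believable only if both maps are sharp in every direction. CDK–cyclin particles can adopt one dominant pose on gold grids, and I could mistake the resulting smear for movement. Simply freezing both in buffer and collecting longer would leave that ambiguity. Tilting would only reduce it, and I have little protein to spare for detergent trials.

My first session will therefore include the lysine-rich, 21-residue cryo-EM additive peptide at 200 µM, with each complex at 0.4 mg/mL. I have no evidence for it with fish proteins, so each also gets an additive-free control.

For all four samples, I will run live 2D classification and 3D refinement on a minimum of 500 movies, then compare orientation plots and directional resolution. The main collection waits until both variants give well-distributed views and unsmeared density, ideally under identical conditions. If the controls manage that, I will drop the peptide. Otherwise, I must check the substrate groove for additive density, since it lies beside the loop I am measuring.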